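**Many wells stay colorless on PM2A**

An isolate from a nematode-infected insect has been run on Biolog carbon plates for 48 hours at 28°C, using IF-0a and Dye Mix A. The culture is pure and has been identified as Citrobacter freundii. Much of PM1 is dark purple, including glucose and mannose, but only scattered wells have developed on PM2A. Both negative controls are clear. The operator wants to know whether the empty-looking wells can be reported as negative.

**Likely explanation.** The isolate probably does not respire those compounds under these conditions. PM2A holds many less commonly used substrates, so a sparse pattern is ordinary for an enteric bacterium.

Blank wells deserve more suspicion when an insect isolate is Photorhabdus. IF-0a is reported to inhibit that genus, and tested strains cannot draw on inorganic nitrogen, so entire plates tend to be weak. The remedy for those carbon plates is ammonium-free M9 with a small amount of Casamino Acids. This culture is Citrobacter, and its dark PM1 wells show it respiring readily in the standard fluid. Keep IF-0a and read the plates normally.

**What to do.**

1. Inspect PM2A for dried or underfilled wells, particularly along the edges. Exclude any you find.
2. Confirm from the run record that both plates received 100 µL per well, with 1× dye and cells at a final 85% transmittance.
3. If there is only one plate of each type, complete a set of three from fresh colonies under the same conditions. Read every 15 minutes for 48 hours. Do not add amino acids to bring up the pale wells, since they supply carbon and can color the background.
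4. Plot each well's curve beside the negative control from its own plate. Look at the whole time course so that a late rise is not missed.
5. Call a substrate positive when its replicates consistently exceed the control, and negative when they follow it. Mark conflicting replicates as unresolved, and repeat them if that compound matters to the project.
6. Report the negative wells as showing no detectable respiration within 48 hours at 28°C, and state the fluid used.
7. If later work depends on growth with a particular compound, confirm it in a minimal medium culture, because cells can reduce the dye without multiplying.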